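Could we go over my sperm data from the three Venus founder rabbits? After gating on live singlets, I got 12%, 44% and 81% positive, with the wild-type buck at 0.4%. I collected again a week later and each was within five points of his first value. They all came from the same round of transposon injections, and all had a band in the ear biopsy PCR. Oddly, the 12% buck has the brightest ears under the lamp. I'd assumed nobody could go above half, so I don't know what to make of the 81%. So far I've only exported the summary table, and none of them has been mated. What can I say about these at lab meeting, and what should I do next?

Your 81% is plausible, because the 50% ceiling applies to inheriting a single insertion, and flow measures protein. Developing sperm stay connected by cytoplasmic bridges and share Venus, so a hemizygous buck can have nearly all his sperm glow while only half carry the gene.

My best reading is that all three are germline mosaics, with the percentages roughly reflecting how much sperm comes from expressing transgenic germ cells. With one insertion per cell, they would transmit to about 6%, 22% and 40% of offspring. Transposons often insert at several unlinked sites, which could push those rates towards the fluorescent fractions, and silent copies would go unseen. The bright ears on the 12% buck are no contradiction, since skin and germline can get different shares of transgenic cells, and brightness also depends on copy number and insertion site.

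At lab meeting, you could say, "All three founders are PCR positive and reproducibly produce Venus-positive sperm, consistent with differing germline mosaicism. Transmission and insertion number are still untested." Before then, export the raw files and overlay the histograms with the wild type. Separate positive and negative peaks support mosaicism, whereas one shifted peak cut by the gate means the percentage mostly reflects gate position. Check viability dye spillover too, and confirm under the microscope that the sperm themselves glow.

Next, I'd mate the 81% and 44% bucks to two or three wild-type does each, aiming for 20 or so kits per buck, and score them by both PCR and fluorescence to catch silent insertions. Transmission convincingly above half would indicate multiple insertions. If mating has to wait, droplet PCR on purified sperm gives average copies per sperm, though not the carrier fraction.

Choose your lines from well-expressing, single-copy F1 animals, identified by droplet PCR, and keep the 12% buck in reserve until you have them.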